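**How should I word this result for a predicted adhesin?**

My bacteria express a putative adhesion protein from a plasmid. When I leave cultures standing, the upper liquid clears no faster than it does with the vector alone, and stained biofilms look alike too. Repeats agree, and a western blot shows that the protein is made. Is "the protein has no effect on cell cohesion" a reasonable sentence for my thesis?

**Best answer**

For now, you can say that it did not promote aggregation of suspended cells under your conditions, and that cohesion after forced contact was untested. Some attachments form only when cells are pressed together. Standing cultures offer little opportunity for that, and biofilm staining requires sticking to a surface.

To address cohesion, make a pellet and time its breakup.

Dilute late exponential cultures of both strains in growth medium to an OD600 of 0.5. Put 5 mL into matching 15 mL tubes and centrifuge for 5 minutes at 4 °C and roughly 3,200 × g. **Do not decant, vortex or pipette the pellet loose.** Its gradual erosion is your signal.

Move the tubes to a room-temperature roller at 33 rpm. Withdraw three 100 µL portions from the top for OD600 readings at 0, 30, 45, 60, 90 and 120 minutes. If you use cuvettes, take one 300 µL portion and always dilute it by the same factor. After the last reading, mix thoroughly and check that total OD matches between strains, because unequal growth or lysis can mislead you.

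Do this independently at least three times, including a four-hour standing tube for comparison. For each curve, multiply every time interval by the mean of its two OD readings and add the products. Analyze those areas by one-way ANOVA with Tukey's test, counting each experiment once per strain.

A lower area indicates resistance to dispersal. It does not prove direct binding or measure bond strength, since packing and adhesion to plastic may contribute. A negative claim requires a confidence interval for the difference inside a preselected margin, plus evidence of surface display, which a whole-cell western does not supply.

Nobody knows how often settling misses cohesion, and the recipe is only a starting point. Tune the spin and sampling until your control clouds the liquid gradually, then report all three assays separately.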